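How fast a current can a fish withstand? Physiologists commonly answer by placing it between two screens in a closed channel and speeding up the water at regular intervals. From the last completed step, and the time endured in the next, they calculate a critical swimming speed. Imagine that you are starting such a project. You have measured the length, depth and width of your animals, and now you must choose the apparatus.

The choice that matters most is how much of the opening your fish fills. You will hear that anything below a tenth is fine, provided the tail swings freely. Yet just under that limit, you can lose between a fifth and a quarter of the speed you would measure in a spacious channel. The likely causes are locally accelerated water and a shift towards hurried beats and bursts. The textbook blocking correction wins back only about a fifth of the shortfall.

Build in the space beforehand. Multiply your largest animal's depth by its width and by π/4. Divide that area by 0.02, take the square root and round up. You now have the inside width of a square section. If that is unaffordable, keep the fraction below 0.05. Set the screens at least four body lengths apart.

These limits derive from young fish of a single species, and 5% is only a precaution. To trust a smaller channel, swim similar-sized fish in it and in one near 2%, with each calibrated separately and the same protocol in both.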